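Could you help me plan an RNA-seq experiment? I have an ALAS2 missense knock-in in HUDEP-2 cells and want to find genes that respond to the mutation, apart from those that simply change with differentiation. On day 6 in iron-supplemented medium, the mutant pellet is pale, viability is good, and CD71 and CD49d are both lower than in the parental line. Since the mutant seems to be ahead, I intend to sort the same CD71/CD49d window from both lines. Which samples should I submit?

Hold off on the sort. In heme-deficient, iron-loaded erythroblasts, both markers can fall even when the cells are less mature. Your window could collect young mutant cells and older parental cells, building a stage difference into the gene list. CD49d does not confirm CD71, because one disturbance may shift both, and replicates would repeat the error.

Choose your samples this way.

1. Establish the direction by morphology. Stain day 6 cytospins with May-Grünwald-Giemsa, code the slides, and count proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Rely on cell size and nuclear condensation, since low heme changes cytoplasmic color. If the mutant has fewer late forms, treat it as less mature despite the flow data.

2. Check iron loading with Prussian blue and a labile iron probe, with and without your supplement. A ring sideroblast has at least five granules around at least a third of the nucleus.

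3. Differentiate the mutant with 1 mM 5-aminolevulinic acid, which bypasses ALAS2, and stage it again. More heme, more late forms and fewer rings support a maturation defect caused by heme deficiency.

4. If the mutant lags, harvest parental cells earlier, for example on days 4, 4.5 and 5, saving RNA and a cytospin each time. Choose a harvest that looks no more mature than the day 6 mutant.

5. Submit replicate cultures of day 6 mutant, day 6 parental and early parental cells, none sorted on these markers.

For genes that rise with maturation, a deficit that persists against the early control is unlikely to reflect delay alone. One that disappears may just reflect stage. Any follow-up protein assay needs its own early control.

The evidence for this marker reversal is narrow, and iron is only a suspected cause, so let your own slides decide and report any disagreement with flow.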